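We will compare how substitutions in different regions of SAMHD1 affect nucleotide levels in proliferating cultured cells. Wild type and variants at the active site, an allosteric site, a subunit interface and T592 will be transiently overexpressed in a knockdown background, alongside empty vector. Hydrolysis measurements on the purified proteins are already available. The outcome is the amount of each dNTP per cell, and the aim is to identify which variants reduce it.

Cellular dNTP measurements arise from a balance of production, use and degradation, under conditions unlike those of a purified reaction. The enzyme is plentiful, GTP is available and some endogenous subunits remain. These conditions might offset a regulatory defect, although that mechanism is untested. We will therefore not group variants by their activity after purification.

**Predictions.** Variants will be classified in advance as catalytic or regulatory. Catalytic mutants are expected near empty vector and T592 variants near wild type. The allosteric mutant D137A is expected between the two, and interface mutants may also retain depletion.

**Null control.** D207N, at an expression level matched by immunoblot, will represent absent hydrolysis. D137A will not serve this purpose, because any depletion it retains would make other variants look less effective by comparison.

**Pilot.** The evidence base is small and results differ between groups. Preliminary transfections will test the predicted order locally and provide the effect size for planning replication.

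**Primary estimate.** For every dNTP, retained depletion will be R = (V − M) / (V − W), where V, M and W are the vector, mutant and wild-type pools. Zero denotes no depletion and one denotes the full wild-type effect. Confidence intervals will use independent transfections as the unit. A variant will be called intermediate when it lies below V and above W, with both differences supported. R will not be interpreted as a proportion of catalytic rate.

**Validation.** We will require D207N to give R near zero, and LC-MS/MS and single-nucleotide incorporation to agree on the ranking.

**Follow-up.** Variants with R above zero will be titrated toward endogenous expression to assess dependence on abundance. They will also be tested in knockout cells to assess dependence on native protein.

**Scope.** Downstream functions will be measured as separate outcomes. Conclusions will not extend to nondividing cells, endogenous expression or other enzymes.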